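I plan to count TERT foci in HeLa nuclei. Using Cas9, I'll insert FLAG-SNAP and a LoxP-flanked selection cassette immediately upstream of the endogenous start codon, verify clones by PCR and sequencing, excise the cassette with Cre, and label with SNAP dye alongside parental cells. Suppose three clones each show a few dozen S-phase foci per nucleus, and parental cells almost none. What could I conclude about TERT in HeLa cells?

An edited HeLa cell starts with an ordinary TERT promoter but an unusual message. After cutting, selection and Cre treatment, it retains a LoxP scar and several hundred bases of foreign coding sequence at the start of the gene. Each transcript therefore meets the ribosome and the decay machinery with a different 5′ end, and the resulting protein has a new N-terminus. Transcription, translation and turnover can all change.

That matters because TERT is normally scarce. A severalfold increase, quite plausible here, could load more telomerase RNA, leave surplus protein elsewhere, or lift faint sites above the detection threshold. Three clones would share any such effect because they share the construct, and sequencing would not reveal it.

During labelling and washing, the cell also encounters dye that could stick nonspecifically. Nearly blank parental nuclei largely dismiss that concern. However, parental TERT cannot bind the dye, so those cells say nothing about how many foci native TERT forms. As the edited cell passes through S phase, its foci could represent telomere visits, Cajal bodies or other accumulations.

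The supported conclusion is that FLAG-SNAP-TERT forms a few dozen detectable S-phase foci in these edited clones. That count cannot yet be assigned to unmodified HeLa cells. Doing so requires comparing TERT mRNA, protein (probably after enrichment) and telomerase activity with parental cells, and checking telomere maintenance. Co-staining for TRF2 and coilin would identify the sites, while telomerase RNA FISH in both lines would test whether tagging changed localisation.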